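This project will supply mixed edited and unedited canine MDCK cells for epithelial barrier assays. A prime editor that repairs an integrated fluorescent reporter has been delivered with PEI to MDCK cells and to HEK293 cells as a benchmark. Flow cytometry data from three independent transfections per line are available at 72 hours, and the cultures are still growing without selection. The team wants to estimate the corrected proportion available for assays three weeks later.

**Primary outcome.** We will base the estimate on the stabilized corrected fraction. The existing readings may overstate supply, because PEI-treated HEK293 cultures can lose much of their edited share after 72 hours without the edit reverting or impairing growth. Injury to the most heavily transfected cells is the probable explanation. This rests on little evidence, and the decline does not occur in every system, so MDCK cells will be assessed independently.

**Time course.** Each culture will be measured every three days until stable and again on assay day. Retention will equal the late fraction divided by the 72-hour fraction, calculated per transfection. All comparisons will use the same day, and HEK293 retention will not be applied to MDCK.

**Source of any loss.** Sorted populations will recover before testing, so that transfection stress is not mistaken for a cost of correction. Positive cells will be combined 1:1 with negative cells and, in separate wells, with parental cells. Readings will follow on days 0, 3, 6, 9 and 12. Level mixtures alongside a declining bulk culture will be taken to support a delivery effect.

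**Signal check.** Cultures kept with and without selection for the reporter-linked marker will show whether silencing conceals corrected cells.

**Reagent decision.** PEI will be compared with milder formulations, and late yield will decide between them. We expect a reduction in any loss rather than its elimination.

**Contingency.** If supply remains insufficient, editor and guide will be integrated by piggyBac under continuous puromycin selection, with resistance coupled to the editor through P2A. CAG will drive the editor, since CMV can erase the benefit of integration. A transient arm will be retained for comparison. Poor editing after about seven days of selection will trigger measurement of editor expression before any guide redesign.

**Cloning.** Any integrated pool will first undergo excision-only transposase treatment and thymidine kinase counterselection. Quantitative PCR will verify removal, because unexcised cells can survive.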